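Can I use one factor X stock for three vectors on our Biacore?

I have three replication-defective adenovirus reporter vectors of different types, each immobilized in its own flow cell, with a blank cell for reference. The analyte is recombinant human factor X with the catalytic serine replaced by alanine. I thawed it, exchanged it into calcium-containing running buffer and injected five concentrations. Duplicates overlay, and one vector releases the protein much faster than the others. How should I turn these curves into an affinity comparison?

Most people would subtract the controls and fit a 1:1 model, and that is the right choice here. Subtract both the reference cell and the buffer injections, fit all concentrations globally for each vector, and calculate KD = koff/kon.

Sharing a stock can give false reassurance when the factor X comes from plasma. Such preparations may carry active factor Xa, which has been reported to disturb measurements on some adenovirus types while sparing others. With that material, you would add the covalent inhibitor GGACK to 125 µM, leave it on ice for 30 minutes and dialyze before measuring.

Your protein lacks the catalytic serine, however. Even if some of it were cleaved to the Xa form, it would not be an active protease, so you can skip the inhibitor and use the curves you have.

Check that your concentrations bracket each KD and that the residuals show no systematic pattern. If the fits hold, report the constants for this recombinant variant, including the faster dissociation from that one vector.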